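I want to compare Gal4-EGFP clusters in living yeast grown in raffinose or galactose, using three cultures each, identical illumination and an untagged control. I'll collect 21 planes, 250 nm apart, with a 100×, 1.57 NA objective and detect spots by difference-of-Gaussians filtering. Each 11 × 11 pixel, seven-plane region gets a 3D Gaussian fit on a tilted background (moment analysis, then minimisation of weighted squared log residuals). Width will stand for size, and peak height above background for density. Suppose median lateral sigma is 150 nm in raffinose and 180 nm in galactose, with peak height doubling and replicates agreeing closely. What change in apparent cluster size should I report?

Report a 20% increase in apparent lateral width in galactose, from a median sigma of 150 nm to 180 nm. That corresponds to a full width at half maximum of about 353 nm rising to 424 nm.

Because peak height also doubles, it is worth asking whether the fit could make a spot look wider simply because it is brighter. Amplitude, width and background are separate parameters in this model. Doubling a spot's intensity without changing its shape is fitted by doubling the amplitude and leaving sigma alone. A brighter spot does cover more pixels above a fixed threshold, and moment estimates can be sensitive to background, but here the filtering only locates spots and the moments only start the minimisation. Using weighted log residuals changes how much each pixel counts, without changing which width matches the profile.

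Noise can make amplitude and width trade off in individual fits, but that mainly adds scatter, and it usually pairs an overestimated height with an underestimated width. To shift the median by 30 nm, the raffinose spots would have to be so faint that their flanks were systematically misfitted. Nothing here points to that, and each fit draws on 847 voxels with its own local background. Identical illumination and analysis make the two conditions comparable, and the agreement among cultures shows that the shift is reproducible.

The word apparent matters because sigma includes the microscope's point spread function, so the 20% describes the imaged spot and is not a physical diameter ratio. I will calculate the uncertainty from the three culture medians per condition and write: “Gal4-EGFP clusters were 20% wider in apparent lateral size in galactose than in raffinose (median sigma 180 versus 150 nm), with twice the peak intensity above background.”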